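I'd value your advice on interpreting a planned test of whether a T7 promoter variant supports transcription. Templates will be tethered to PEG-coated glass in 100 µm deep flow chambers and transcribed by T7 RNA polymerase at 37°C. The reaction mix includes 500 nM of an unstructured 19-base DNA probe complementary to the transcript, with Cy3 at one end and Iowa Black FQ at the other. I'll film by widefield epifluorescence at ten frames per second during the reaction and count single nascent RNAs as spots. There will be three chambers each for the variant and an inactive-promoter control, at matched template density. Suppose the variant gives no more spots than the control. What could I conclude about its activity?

Let's compare one bound probe with everything else we illuminate. At 500 nM we have about 300 probes per cubic micrometre, and widefield excites the full 100 µm depth. That puts roughly 5,000 probes over each 0.15 µm² spot. If quenching leaves roughly 2 to 10% of their fluorescence, the background equals 100 to 500 bright dyes, against our one. Assuming 200 detected photons per dye per frame, background shot noise is about 140 to 320 photons, so even after subtraction the signal is about as large as the noise.

Can we average frames? At roughly 200 nucleotides per second, a kilobase transcript leaves within five seconds. Probe binding, at roughly 10⁶ to 10⁷ per molar per second, takes 0.2 to 2 seconds once the target emerges. We have little time to average, and short transcripts may leave unlabelled.

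We could therefore conclude nothing about the variant's activity, because even a fully active promoter would probably look like the inactive control. We should switch to total internal reflection illumination, whose roughly 100 nm depth cuts solution background about a thousandfold, place the probe target early in a long transcript, and confirm that a wild-type promoter gives spots. A bulk run-off assay would also answer the question directly.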